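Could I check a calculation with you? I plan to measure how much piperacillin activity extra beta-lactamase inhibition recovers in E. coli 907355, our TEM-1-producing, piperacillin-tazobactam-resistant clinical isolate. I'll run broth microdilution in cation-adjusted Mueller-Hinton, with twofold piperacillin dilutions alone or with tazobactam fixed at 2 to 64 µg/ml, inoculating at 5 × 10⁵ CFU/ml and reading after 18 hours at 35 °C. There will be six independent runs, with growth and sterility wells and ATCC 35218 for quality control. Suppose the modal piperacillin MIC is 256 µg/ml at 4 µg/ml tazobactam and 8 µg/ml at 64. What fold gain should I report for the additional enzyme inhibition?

The MIC ratio is 256/8, or five doubling dilutions. Attributing it to enzyme inhibition depends mainly on whether tazobactam does something else at 64 µg/ml.

Tazobactam binds PBP2 weakly and could inhibit growth itself, but its MIC against E. coli is typically in the hundreds of µg/ml, roughly fourfold or more above the highest concentration here. Moreover, a piperacillin MIC of 8 means that the bacteria grew at 4 µg/ml piperacillin with 64 µg/ml tazobactam present. If tazobactam alone stopped growth, that whole row would be clear. Some subinhibitory cooperation is possible, but it is unlikely to explain much of a 32-fold shift in a TEM-1 producer. The endpoint also sits just above the roughly 1 to 4 µg/ml expected without the enzyme, as nearly complete inhibition would predict. A tazobactam-only well would document growth directly.

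The inhibitor could also run out, since TEM-1 hydrolyses roughly a hundred tazobactam molecules per inactivation. Even at a generous 100,000 enzymes per cell, the inoculum contains only about 0.1 nM enzyme and would consume roughly 10 nM inhibitor, against 13 to 210 µM supplied. Bulk depletion therefore matters only after substantial growth. Periplasmic enzyme can still outpace inhibitor entry at 4 µg/ml, but overcoming that is the effect being measured.

The figure to report is a 32-fold reduction in modal piperacillin MIC, from 256 to 8 µg/ml, on raising tazobactam from 4 to 64 µg/ml. It is reasonably attributed to additional beta-lactamase inhibition, with the usual resolution of about one doubling dilution per MIC.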